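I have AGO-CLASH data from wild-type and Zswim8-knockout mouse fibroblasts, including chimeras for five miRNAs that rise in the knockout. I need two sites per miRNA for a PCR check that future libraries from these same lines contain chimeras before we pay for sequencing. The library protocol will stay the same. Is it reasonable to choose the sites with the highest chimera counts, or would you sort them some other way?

A hasty switch to sorting by pairing could give you rare chimeras that make good libraries look bad. Counts mislead when you seek mammalian degradation triggers, which call for pairing and conservation filters followed by ranking on 3′-region binding energy. You need products that are reliably recovered, and counts measure recovery directly.

Take the two most abundant sites per miRNA that appear in every replicate, and design primers for those chimeras. Labs have had mixed experience with such rankings, so try the primers on an existing library and a no-ligase control.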